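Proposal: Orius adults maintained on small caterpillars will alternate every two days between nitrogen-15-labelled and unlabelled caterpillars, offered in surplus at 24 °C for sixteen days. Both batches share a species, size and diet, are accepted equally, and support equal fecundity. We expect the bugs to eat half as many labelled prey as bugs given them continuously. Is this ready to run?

Review: I checked the step from time on a food to amount eaten, because animals carry the benefit of one feeding period into the next. When Orius alternates between rich moth eggs and caterpillars, it largely waits for the eggs, probably on reserves. It takes about a third as many caterpillars per period, or roughly 15% overall.

That requires a superior food to tide the bugs over, and this design has none. The batches are nutritionally interchangeable, so both groups enter each labelled period equally hungry. Half the time should give half the labelled prey. Keep the 50% estimate and proceed as written.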